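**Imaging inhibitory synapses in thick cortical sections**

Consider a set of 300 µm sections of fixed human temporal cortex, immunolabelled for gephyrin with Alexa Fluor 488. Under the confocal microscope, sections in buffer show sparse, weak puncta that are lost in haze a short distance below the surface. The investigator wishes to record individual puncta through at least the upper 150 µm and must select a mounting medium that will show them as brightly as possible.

The decisive detail is that a weak signal is being carried by a xanthene dye. This class, which includes Alexa Fluor 488, loses brightness in iohexol (Histodenz) and similar iodinated contrast agents. Because the loss increases with concentration, the customary medium, RIMS, is a poor default at 80-88% iohexol.

The remedy is to replace much of the iohexol with other solutes. OPTIClear attains a refractive index of 1.47-1.48 from 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine (all w/v), titrated to pH 7-8 with hydrochloric acid. Washed sections are gently agitated in three or more volumes for about six hours at 37 °C, mounted in the same solution and examined without delay. They are stored in PBS.

Puncta will still be dimmer than in buffer, and the benefit for such sparse structures is an extrapolation. It should be verified by imaging the same superficial puncta before and after immersion at unchanged settings, subtracting background and taking the ratio. The preferred medium is the brightest that also resolves puncta at 150 µm.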